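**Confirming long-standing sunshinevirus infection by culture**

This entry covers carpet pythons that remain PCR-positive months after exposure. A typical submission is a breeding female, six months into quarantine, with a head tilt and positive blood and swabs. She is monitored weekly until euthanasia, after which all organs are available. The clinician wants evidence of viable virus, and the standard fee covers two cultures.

The usual instinct is to culture the diseased brain and avoid swabs as dirty. This lowers recovery, because chronic lesions are a poor guide to live virus, whereas shedding lasts for months.

1. Take weekly oral-cloacal swabs into buffered saline and freeze portions, since loads vary between dates.
2. Assign the first culture to the swab with the highest qPCR load. Consider early dates too, as loads tend to decline after roughly seven months.
3. Vortex, clarify and filter it (0.45 µm), and use antibacterial and antifungal medium to prevent overgrowth.
4. Assign the second to pooled, homogenised, clarified liver and kidney, which often yield virus. Pooling saves a culture.
5. Fix brain and lung, because they are more informative histologically.
6. Passage weekly on viper heart cells alongside uninfected animals' samples. Confirm syncytia by supernatant qPCR, since appearance is not specific.
7. If both fail, try another high-load swab, because failure does not exclude infection.

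Supporting evidence is limited, and the swab's advantage partly reflects choosing among dates. Log recovery by specimen to check it locally.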